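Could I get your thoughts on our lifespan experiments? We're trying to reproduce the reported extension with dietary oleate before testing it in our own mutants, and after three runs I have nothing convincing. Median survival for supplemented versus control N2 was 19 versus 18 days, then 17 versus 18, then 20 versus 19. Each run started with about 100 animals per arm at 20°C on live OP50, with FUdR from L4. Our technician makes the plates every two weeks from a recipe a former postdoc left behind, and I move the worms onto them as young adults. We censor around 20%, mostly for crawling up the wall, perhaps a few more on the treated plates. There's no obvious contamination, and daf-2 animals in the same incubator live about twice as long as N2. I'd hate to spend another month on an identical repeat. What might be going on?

My best bet is that the worms aren't getting enough intact oleate. Your daf-2 control shows that the assay detects large effects, so I'd start by watching the plates being made.

- The oleate may be poorly dispersed or oxidising. Add fresh sodium oleate to 0.8 mM in agar cooled to 55°C, with 0.1% Tergitol NP-40 in both arms. Pour weekly, store dark at 4°C, and let lawns grow for two days to incorporate it.
- Your conditions may differ from the paper's. Match its starting age, bacteria and FUdR use, since each can alter the response.
- You may be missing a small effect. Eighty deaths per arm can easily miss 5%, although three runs should reveal 15 to 20%. Use 150 animals, score blind, and avoid palmitic acid barriers, which add another fat.

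Before another lifespan, spend a week comparing worms on control, current and fresh plates. Measure oleate by GC in well-washed animals, or use intestinal lipid droplet number as a proxy. Rescue of fat-6;fat-7 growth is a cheap alternative.

If only fresh plates work, switch to those. If neither does, replace the oleate stock. If both do, delivery is fine, and I'd ask the authors for their protocol, N2 and OP50.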